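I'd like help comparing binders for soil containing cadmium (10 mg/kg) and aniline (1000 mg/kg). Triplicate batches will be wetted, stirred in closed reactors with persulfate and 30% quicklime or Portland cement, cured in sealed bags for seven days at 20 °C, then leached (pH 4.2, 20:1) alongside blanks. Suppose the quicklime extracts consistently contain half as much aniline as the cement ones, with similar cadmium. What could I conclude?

I first wonder whether wetting, stirring and curing could lower leaching by themselves. They could, but both arms share that handling, so it is an unlikely source of a twofold difference. It matters for estimating total removal, which needs identically handled soil without additives.

Heat differs much more. Slaking 300 g of quicklime per kilogram of soil releases roughly 350 kJ, against a heat capacity near 3 kJ per degree, enough to approach boiling if little escapes. Cement releases less, over days. Persulfate's thermal activation takes hours at 80 °C but months or longer at 20 °C, so quicklime should accelerate oxidation, alongside the alkaline activation both binders provide. Could the aniline simply evaporate? Explaining the gap could take hundreds of milligrams per kilogram, whereas a litre of closed headspace holds roughly milligrams. That seems unlikely unless steam vents or condensate is discarded.

The leachant's acid also runs out. If unbuffered, it supplies about a millimole per kilogram against moles of alkalinity. Both extracts will be alkaline, which suppresses cadmium solubility, so I would record their final pH.

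I would conclude that, with persulfate, quicklime halves leachable aniline relative to cement in this seven-day test, with similar cadmium leaching. Heat-assisted oxidation is the likeliest explanation, although demonstrating destruction would require total residual aniline and product measurements, plus binder-only batches. The cadmium result applies while the material remains alkaline.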